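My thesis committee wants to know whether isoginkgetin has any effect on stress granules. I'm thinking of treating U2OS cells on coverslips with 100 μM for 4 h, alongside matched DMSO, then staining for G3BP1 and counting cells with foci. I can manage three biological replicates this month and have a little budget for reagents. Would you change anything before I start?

Yes, add stressed cells. That regimen nearly abolishes arsenite-induced granules in U2OS, but your two conditions would both look empty and suggest that it does nothing.

Use four conditions: DMSO, isoginkgetin, and each with 0.25 mM arsenite during the last 30 min. Make sure most cells respond to arsenite alone. Record granule area as well as the percentage of positive cells, and include shorter pretreatments.

Should foci appear without arsenite, hold off naming them, because another splicing inhibitor, madrasin, makes noncanonical G3BP1 puncta. Stain for eIF3b, eIF4B and RPS6, and separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM). Read these together against arsenite controls.

Reasonable ways to confirm suppression are pladienolide B (0.5 μM, 24 h) as a second inhibitor and thapsigargin (1 μM, 1 h) as a second stressor. Agreement won't prove that isoginkgetin works through splicing. A lack of cytoplasmic mRNA is the leading explanation, though effects on translation or condensation remain possible. If stressed cells consistently have fewer or smaller granules, tell your committee that the drug suppresses assembly.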